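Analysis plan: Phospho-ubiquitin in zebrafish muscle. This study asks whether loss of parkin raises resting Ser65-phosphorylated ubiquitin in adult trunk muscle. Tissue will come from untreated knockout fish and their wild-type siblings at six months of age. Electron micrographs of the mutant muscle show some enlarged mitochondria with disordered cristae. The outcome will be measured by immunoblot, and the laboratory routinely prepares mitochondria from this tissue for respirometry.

The primary measurement will use unfractionated muscle, solubilised in detergent before any pellet is removed. Tissue will be bead-homogenised in cold RIPA containing protease and phosphatase inhibitors, held on ice for 10 minutes, and cleared twice at 21,000 × g. We will blot 30 µg per fish, normalise to total protein, and confirm specificity by USP2 digestion.

This choice reflects the behaviour of parkin-null flies, in which crude mitochondrial fractions miss much of the accumulated mark, probably because the swollen organelles carrying it fractionate abnormally. Whether fish muscle suffers the same loss is uncertain and will be tested.

For both genotypes, part of the tissue will therefore undergo the routine isolation. Every pellet and supernatant, including the initial debris, will be blotted next to total lysate. Enriched samples will be analysed only if they preserve any genotype difference found in that lysate. ATP5A yield will not count as validation, because damaged mitochondria can lose this protein. If all lysate lanes are blank, the comparison will be reported as inconclusive.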